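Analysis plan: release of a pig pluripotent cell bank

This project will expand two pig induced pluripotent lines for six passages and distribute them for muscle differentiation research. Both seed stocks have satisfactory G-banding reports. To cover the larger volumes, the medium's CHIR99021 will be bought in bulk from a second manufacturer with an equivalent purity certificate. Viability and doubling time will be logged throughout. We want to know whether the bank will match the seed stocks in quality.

Growth records and certificates cannot establish chromosome quality. Rat ES cells can become aneuploid roughly twice as often with another manufacturer's CHIR99021 while appearing healthy. Support for this is narrow, and pig cells may behave differently.

Before expansion, one vial per line will therefore be split between the two products for three or more passages, with the remaining seed left frozen. A blinded scorer will karyotype approximately 55 metaphases per arm. We will report old minus new euploid fraction with its 95% interval. Production starts only if euploidy meets specification and the interval excludes our predefined unacceptable loss. Inconclusive results require more metaphases.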